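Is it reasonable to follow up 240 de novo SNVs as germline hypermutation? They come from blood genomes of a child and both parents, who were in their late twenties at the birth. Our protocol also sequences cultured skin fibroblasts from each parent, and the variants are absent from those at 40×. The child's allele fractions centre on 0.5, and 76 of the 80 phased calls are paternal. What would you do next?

A de novo call shows only that an allele was not seen in the parental tissue you sampled. That matters when blood is the sole source, since an expanded blood clone with a deletion can erase a transmitted haplotype and leave a regional pile of inherited variants labelled as new. Those variants would still be heterozygous in the parent's skin. Yours are absent from both parents' fibroblasts, so that explanation is out, and yes, you can proceed.

Your count is well above the usual 60 to 70, and young parents cannot account for it. Your paternal share is 95%, against a normal value near 77%. Report a binomial test of 76 out of 80 against 0.77, which is clearly significant. Together with allele fractions around one half, this points to the father's germline.

Next, fit mutational signatures to the calls, find out whether he had chemotherapy before conception, and inspect his DNA repair genes for damaging variants on both copies. A signature that matches his treatment or genotype would strengthen the case.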